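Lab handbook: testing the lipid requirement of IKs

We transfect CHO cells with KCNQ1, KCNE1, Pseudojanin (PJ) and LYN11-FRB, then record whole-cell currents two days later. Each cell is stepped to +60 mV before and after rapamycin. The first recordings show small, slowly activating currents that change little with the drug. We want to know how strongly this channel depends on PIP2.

The telling detail is that currents are small before rapamycin. PJ is active without recruitment and, with its anchor, can nearly silence this channel beforehand. Laboratories differ on this, so check our cells.

1. Prepare channel-only, phosphatase-dead PJ plus anchor, active PJ plus anchor, and PJ-alone groups. These separate catalysis from construct burden and the anchor's contribution.
2. Choose 10–25 cells per group by fluorescence. Keep nearly silent cells, because they may be the most affected.
3. Record without rapamycin two minutes after break-in, so that dialysis is comparable.
4. Divide end-of-pulse and peak tail currents by capacitance to allow for cell size.
5. At each voltage, calculate basal inhibition = 1 − (mean test density / mean dead-control density). This step matters most, because normalising a cell to itself erases any earlier loss.
6. If baselines match, compare after/before rapamycin ratios with time-matched dead controls. Otherwise, report the loss first, because the ratio describes only the surviving current.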